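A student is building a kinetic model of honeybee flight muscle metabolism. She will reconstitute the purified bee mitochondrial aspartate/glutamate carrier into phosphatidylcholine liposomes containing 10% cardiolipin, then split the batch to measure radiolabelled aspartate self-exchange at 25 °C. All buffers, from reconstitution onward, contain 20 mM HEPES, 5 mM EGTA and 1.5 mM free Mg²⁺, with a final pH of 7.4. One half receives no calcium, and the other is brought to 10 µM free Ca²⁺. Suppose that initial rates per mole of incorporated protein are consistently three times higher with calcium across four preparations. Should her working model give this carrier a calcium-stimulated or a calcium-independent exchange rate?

A threefold difference is persuasive only if calcium acting on the carrier is what separates the two halves, so it helps to ask what else changes when calcium goes in. The first suspect is acidity. EGTA releases protons as it binds calcium, and reaching 10 µM free calcium means nearly saturating the 5 mM EGTA. That could shift the pH despite the HEPES. Here, though, the final pH is 7.4 in both halves, so this explanation fails.

Next, calcium might act on the membrane. It binds cardiolipin and can make liposomes fuse or leak, but that generally takes far more than 10 µM. Both halves also contain 1.5 mM free magnesium, which is 150 times the calcium concentration and should dominate general charge screening. Because it is the free magnesium that is matched, its displacement from EGTA cannot explain the difference either.

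Could one half simply hold more working carrier? Reconstitutions do vary in protein content, orientation and vesicle size, but splitting a single batch gives both halves the same starting material. Initial rates reflect transport speed rather than how much label the vesicles eventually hold, and agreement across four preparations makes a chance handling error unlikely. The EGTA also keeps contaminating calcium very low, so the comparison really is between almost none and a meaningful amount.

Finally, the result is biologically reasonable. Carriers of this family have a calcium-binding domain facing the intermembrane space. That alone would not prove regulation, but she has a direct measurement on the purified bee protein, with no calcium-sensitive dehydrogenases present to produce the effect indirectly.

She should give the carrier a calcium-stimulated exchange rate, about three times higher at 10 µM free calcium than without it. The design rules out the likely artefacts, and I am fairly confident that this is the right working model.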